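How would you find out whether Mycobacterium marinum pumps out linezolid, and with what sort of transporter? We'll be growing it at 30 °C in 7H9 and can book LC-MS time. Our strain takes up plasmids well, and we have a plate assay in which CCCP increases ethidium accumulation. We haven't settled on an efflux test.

It will be tempting to borrow the inhibitor from your existing assay and apply it to a new substrate. But validation doesn't necessarily travel with a reagent, so a negative in the new setting may mean very little. If CCCP failed to move linezolid, you could overlook a proton-driven pump and spend months on ATP-driven ones.

This is a real possibility in M. abscessus, where ethidium can respond and linezolid not, although genetics implicates a proton-driven family. The reason is unknown, and I can only suspect it in your species.

I'd use your plasmids for inducible CRISPR interference against several transporter families. Deplete, fix half of each culture for an hour in 4% paraformaldehyde, and measure linezolid against undepleted controls. More drug in both halves suggests a leaky envelope, whereas more in live cells alone suggests efflux. Follow up with guide-resistant active and inactive versions at matched expression, looking for reversal by the active one only.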